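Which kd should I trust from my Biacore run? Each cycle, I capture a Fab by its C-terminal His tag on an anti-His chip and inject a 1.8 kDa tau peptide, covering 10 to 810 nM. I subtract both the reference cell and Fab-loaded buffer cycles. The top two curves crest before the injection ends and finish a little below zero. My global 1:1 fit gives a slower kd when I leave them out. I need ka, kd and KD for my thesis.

SPR response follows mass, so losing just 1% of a 50 kDa Fab erases roughly a quarter of your peptide's maximum signal. Antigen binding can apparently release Fab held by one His tag, and your blanks miss that loss because they contain no peptide. A global fit that forces decay to zero will then tend to overestimate kd and distort ka, so I would trust neither value yet.

First rule out peptide binding to the reference cell. Then fit the phases separately.

Trim each association at its plateau, before the decline, and fit R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration is ka. Fit dissociation, timed from the end of injection, to R = A × exp(−kd × t) + offset, letting the offset go negative to accommodate missing Fab. Then KD = kd/ka.

The mechanism is unproven and some bias may remain. Shift the windows and drop the top concentration, and if the estimates move, repeat with biotin capture. List all exclusions in your thesis.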